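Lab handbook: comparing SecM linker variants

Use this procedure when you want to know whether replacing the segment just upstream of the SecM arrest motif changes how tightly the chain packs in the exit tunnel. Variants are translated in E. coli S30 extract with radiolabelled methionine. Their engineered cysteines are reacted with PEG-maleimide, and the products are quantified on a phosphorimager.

A cysteine reacts poorly inside the tunnel and more readily as it emerges, until labelling levels off. That level belongs to the construct. An extended chain may reach only a quarter labelled where a compact chain reaches almost half, so equating weak labelling with compaction can invert the result at 35 residues and beyond. We recommend the scan below, though no formal comparison with single-position readings exists.

1. Build six single-cysteine variants per construct, at 45, 40, 35, 30, 25 and 20 residues from the P-site. This covers both exposed and buried sites.

2. If any construct fails to arrest, end all mRNAs at the arrest site without a stop codon. Every chain must be held at the same point for distances to be comparable.

3. Isolate the complexes and incubate with 1 mM of 5 kDa PEG-maleimide for two hours on ice. Add DTT to 100 mM for ten minutes, so that buried cysteines cannot react after denaturation.

4. Divide shifted signal by shifted plus unshifted signal. Include known compact and extended chains to show where each kind drops.

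5. Run positions 45 and 40 together in triplicate, with a cysteine-free control for background. Go further out if labelling is still increasing. This reveals whether plateaus differ, but not why.

6. If everything is near background, repair the labelling before continuing. If plateaus agree well above background, raw values near the exit can be compared, since they share a scale. If they differ beyond replicate scatter, use all six positions.

7. Follow each curve inward to where it falls steeply below its own plateau and remains low. Half the plateau is a convenient cut-off by convention. This is the decisive step, because both compact and extended chains can have low plateaus.

8. Report the construct with the outermost drop as most compact, because its tunnel holds the most residues.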